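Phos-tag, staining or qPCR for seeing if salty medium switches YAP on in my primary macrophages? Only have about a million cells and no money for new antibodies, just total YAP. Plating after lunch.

I'd stain, provided your total YAP antibody works for immunofluorescence. It needs few cells, and nuclear entry is easier to interpret than a Phos-tag shift, since strong osmotic stress can send YAP into the nucleus while it is still phosphorylated. Use the remaining cells for qPCR if you have primers.

This afternoon, plate 12 wells of an imaging 96-well plate at 25,000 cells each. That covers duplicates of untreated cells, salt for 30 minutes, one hour and four hours, an osmotic control, and secondary antibody alone. Put another 600,000 into four wells of a 48-well plate for RNA, two control and two salt. Rest them overnight, since attachment itself moves YAP.

Tomorrow, add an extra 40 mM NaCl, the usual high-salt dose for macrophages. Use 80 mM mannitol or sorbitol for one hour as the osmotic control. Spike into the existing medium, because fresh serum can activate YAP, and stagger additions so everything finishes together.

If the effect is faint, check a dose series before switching to more salt. Mild osmotic stress like yours can lower inhibitory YAP phosphorylation, while an extra 200 mOsm/kg (about 100 mM NaCl) or more tends to raise it. This varies between labs and may not hold for salt or macrophages.

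Fix in 4% PFA for 15 minutes without washing first, since isotonic PBS can start reversing the response. Permeabilize with 0.1% Triton, block with serum and Fc block if available, and stain overnight. Counterstain with DAPI and measure nuclear to cytoplasmic ratios in at least 100 cells per well, since shrinkage alone can brighten nuclei.

The main catch is that macrophages can express very little YAP, so stain a spare YAP-positive line alongside, and check whether your antibody also recognizes TAZ. If the signal is barely above background, lean on the RNA. Collect it at four hours for CTGF, CYR61 and ANKRD1, plus YAP1 and WWTR1 to check expression. An NFAT5 target such as SLC5A3 shows that the salt worked.

Nuclear entry plus target induction would be good initial evidence, worth repeating in another preparation. I'd save Phos-tag until an ordinary blot shows a strong YAP band.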